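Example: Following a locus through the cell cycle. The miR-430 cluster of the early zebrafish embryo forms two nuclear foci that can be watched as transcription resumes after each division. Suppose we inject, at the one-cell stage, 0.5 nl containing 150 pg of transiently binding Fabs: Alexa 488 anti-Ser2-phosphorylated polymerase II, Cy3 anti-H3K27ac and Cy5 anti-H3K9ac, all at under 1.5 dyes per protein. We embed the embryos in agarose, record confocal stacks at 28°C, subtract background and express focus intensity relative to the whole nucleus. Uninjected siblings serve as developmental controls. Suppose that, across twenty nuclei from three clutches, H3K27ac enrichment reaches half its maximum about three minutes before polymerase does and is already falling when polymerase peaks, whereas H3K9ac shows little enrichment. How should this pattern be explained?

I start with what Fab imaging relies on. It was developed in cultured cells, where a free pool of probe enters the nucleus and exchanges with its targets much faster than the modifications change. Does an embryo with roughly fifteen-minute cycles meet that requirement? Fabs are small enough to enter reforming nuclei, and transient binding means exchange over seconds to tens of seconds. Expressing each focus relative to its nucleus also largely removes changes in probe supply.

Could affinity or dye brightness still reverse the order? A brighter probe would cross a detection threshold earlier, but here each signal is timed against its own half-maximum, so a simple difference in sensitivity cancels. Saturation could advance a half-maximum somewhat, but low-occupancy probes are unlikely to shift it by three minutes. Neither effect readily explains why acetylation is already falling when polymerase peaks. A dye swap would be an easy confirmation.

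I also wonder whether the foci are just dense chromatin, since miR-430 is highly repetitive and the chromosomes are decondensing after mitosis. If density were the main cause, I would expect the H3K9ac probe to concentrate there too, provided it stains the nucleus normally. Its weak enrichment favours a selective mark. Density could contribute to the later decline, however, because a heavily transcribed locus expands.

I would explain the pattern as a real sequence. After division, H3K27ac builds up at the miR-430 cluster, and elongating polymerase accumulates about three minutes later. This fits acetylation preparing the locus, plausibly by recruiting bromodomain proteins such as Brd4 and the elongation kinase P-TEFb, with little local enrichment of H3K9ac. The subsequent fall could reflect deacetylation, nucleosome displacement or chromatin expansion. Ser2 phosphorylation reports elongation, so the data do not time initial polymerase recruitment, and showing that acetylation is required would take a perturbation such as p300/CBP inhibition.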